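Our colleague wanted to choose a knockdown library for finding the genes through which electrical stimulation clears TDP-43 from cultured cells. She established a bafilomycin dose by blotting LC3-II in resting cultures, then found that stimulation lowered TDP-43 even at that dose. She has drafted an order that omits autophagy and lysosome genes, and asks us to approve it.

**Review:** Keep those genes for now. Stimulation can erase most signs of a bafilomycin block, so resting cultures cannot justify the omission. Evidence for this is limited, so test it in her TDP-43 cells. Compare vehicle with sham, bafilomycin with sham, and bafilomycin with stimulation. Keep the drug present and harvest as stimulation ends, before markers can recover. Normalized LC3-II should rise with the drug and stay high under stimulation. If it falls back, the block is unverified, and her library could exclude the very genes she is seeking.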